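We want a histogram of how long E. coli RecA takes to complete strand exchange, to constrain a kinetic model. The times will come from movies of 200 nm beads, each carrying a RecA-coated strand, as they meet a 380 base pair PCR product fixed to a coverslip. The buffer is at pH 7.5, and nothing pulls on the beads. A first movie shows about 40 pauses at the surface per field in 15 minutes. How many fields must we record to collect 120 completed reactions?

Work backward from one entry in the histogram. A bead must meet a target, stay through a wash, and then move like a bead on full duplex DNA. Let n be encounters per field, counting pauses over 200 ms. Let e be the fraction surviving the wash, and p the fraction of survivors matching a duplex standard. F fields yield F × n × e × p products, so

F = 120 / (n × e × p).

The deciding term is e. Your PCR product is paired to its ends, and on such short anchored targets e is nearly zero at pH 7.5. F therefore becomes impractically large, however busy the movie looks. Single-stranded ends lift e to roughly 0.1–0.2, so rebuild the target before booking the microscope.

1. Design a 380-nucleotide strand with a 5′ anchor, wholly complementary to the invader. Cover its middle with a 306-nucleotide outgoing strand, leaving 37 nucleotides open at each end.
2. Amplify the three strands separately, with nested primers for the outgoing one. Use a 5′-phosphorylated primer for each unwanted strand, and remove that strand with lambda exonuclease.
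3. Gel-purify the strands, anneal the target, and gel-purify again, since bare anchors would catch beads without exchange.
4. Put the bead on the invader's 5′ end. Assemble filaments with 2 µM RecA, 2 mM ATP and regeneration at pH 7.5.
5. Check that ADP, heterologous DNA and omission of RecA each leave only a few percent tethered. Confirm displacement by watching beads on the outgoing strand detach.

Now F = 120 / (40 × 0.15 × 0.65), or about 31 fields. These starting factors come from narrow experience, so update all three in a pilot.

The tails may let exchange begin by annealing. If your model concerns initiation in intact duplex, keep the blunt target, work at pH 6.5, and allow roughly three times as many fields.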